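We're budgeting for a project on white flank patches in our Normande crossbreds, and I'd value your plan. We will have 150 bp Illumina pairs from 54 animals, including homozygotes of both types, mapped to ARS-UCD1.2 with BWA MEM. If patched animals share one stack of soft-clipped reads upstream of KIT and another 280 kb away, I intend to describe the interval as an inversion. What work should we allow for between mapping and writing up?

Stacks like those form when BWA MEM keeps the matching part of each read and clips the remainder, even if the read's real source is absent from the reference. Near cattle KIT, one absent segment can create a stack where it belongs and another on intact DNA hundreds of kilobases off. Both follow genotype, so your pattern would not establish an inversion.

Spend the money on reading across both sites. Extract high-molecular-weight DNA from each homozygous class, because a heterozygote's shorter allele amplifies preferentially. Put primers in clean flanks and start with 10 touchdown cycles annealing from 70°C, falling 1°C per cycle, followed by 25 cycles at 60°C. Allow 13 minutes at 68°C for a 13 kb product. Size the products on 1% agarose and sequence them with long reads.

Polish the recovered sequence with your Illumina data, place it by BLAST and add it to ARS-UCD1.2, refining the joins until they no longer clip. Remap all 54 animals, expecting both stacks to largely disappear. Write up the allele you sequenced, and omit from the breakpoint list any site where carriers match the original reference throughout.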